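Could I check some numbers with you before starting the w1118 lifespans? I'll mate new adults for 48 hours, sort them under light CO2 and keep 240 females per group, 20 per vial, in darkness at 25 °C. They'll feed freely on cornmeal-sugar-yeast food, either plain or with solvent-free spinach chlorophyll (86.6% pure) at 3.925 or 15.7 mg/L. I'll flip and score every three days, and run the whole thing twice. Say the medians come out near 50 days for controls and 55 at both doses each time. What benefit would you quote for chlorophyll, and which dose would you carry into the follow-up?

A rise in median lifespan from 50 to 55 days is a 10% gain, and 240 females per group in each of two runs should resolve a difference of that size.

One alternative explanation is that chlorophyll discourages feeding and causes dietary restriction. However, the doses supply only about 3.4 and 13.6 mg/L of actual chlorophyll, roughly 4 and 15 µM, which displaces essentially no nutrients. A 10% extension would probably require a substantial, sustained fall in intake. Chlorophyll is unlikely to deter feeding that strongly at trace levels, and a deterrent would usually act more strongly at four times the dose.

Chlorophyll can also act as a photosensitiser, but housing in darkness removes nearly all of that risk, and brief light exposure during flipping should matter little.

The benefit to quote is about five days, or 10%, in median lifespan for mated w1118 females given this preparation under these conditions. Give a confidence interval alongside it, since scoring every three days makes the medians somewhat coarse. Carry 3.925 mg/L into the follow-up, because it gives the same benefit with a quarter of the material. The matching results suggest a plateau, so the minimum effective dose may be lower still.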